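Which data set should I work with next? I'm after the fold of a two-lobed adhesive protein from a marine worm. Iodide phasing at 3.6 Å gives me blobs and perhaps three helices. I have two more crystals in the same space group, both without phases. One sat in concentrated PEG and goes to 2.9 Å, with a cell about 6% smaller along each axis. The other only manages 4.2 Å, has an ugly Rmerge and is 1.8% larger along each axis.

The standard move is averaging with your sharpest crystal, but that much contraction may have twisted the lobes, leaving no operator that superimposes both. Use the ugly one first, provided its I/σ is sound. Its cell is close enough for the shape probably to match, yet different enough to add phase information. Mask around your helices and run cross-crystal averaging, refining from near identity. Then box out each lobe's improved density for its own molecular-replacement search at 2.9 Å. This is lightly tested advice, so check that new secondary structure appears and the placed lobes adjoin.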